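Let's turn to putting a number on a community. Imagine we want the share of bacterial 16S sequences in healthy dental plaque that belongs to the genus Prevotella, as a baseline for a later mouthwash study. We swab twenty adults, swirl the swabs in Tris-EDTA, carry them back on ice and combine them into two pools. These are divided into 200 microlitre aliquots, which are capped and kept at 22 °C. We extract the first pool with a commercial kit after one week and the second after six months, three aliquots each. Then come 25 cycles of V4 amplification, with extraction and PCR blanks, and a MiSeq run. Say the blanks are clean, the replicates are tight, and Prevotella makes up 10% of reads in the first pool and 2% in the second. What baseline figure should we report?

We should report neither figure as the baseline, nor their average. Both come from material left wet at 22 °C in a buffer that does not fix the community.

Tris-EDTA protects purified DNA, but it does not reliably kill bacteria or stop the changes in a dense plaque suspension. Some organisms persist or grow on nutrients released by their neighbours, while others die, lyse and lose their DNA. Prevotella, an oxygen-sensitive Gram-negative anaerobe, is a likely loser. Because sequencing measures proportions, its share also moves whenever another group rises or falls.

The drop from 10% to 2% would fit such a change, but we cannot treat the one-week value as the starting point, since days are enough for a community to shift. Nor can we extrapolate backwards. We have no fresh measurement, and storage time is confounded with pool, so the two may have differed from the outset. Clean blanks argue against reagent contamination, and tight replicates tell us only that aliquots treated alike behave alike.

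We need to collect again and extract promptly, or freeze at −80 °C on arrival, using exactly the handling planned for the mouthwash study. If we also keep the twenty donors separate, we will obtain both a defensible baseline and the variation between people against which to judge the mouthwash.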